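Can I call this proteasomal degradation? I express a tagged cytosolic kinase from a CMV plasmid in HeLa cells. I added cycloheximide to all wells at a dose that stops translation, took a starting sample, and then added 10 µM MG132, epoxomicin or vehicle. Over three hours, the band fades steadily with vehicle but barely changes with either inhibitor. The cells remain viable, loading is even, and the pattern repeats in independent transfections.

Normalize each band to the starting sample and compare the decay rates as usual. Slower loss with both inhibitors in viable cells supports proteasomal degradation.

MG132 can mislead when cells are still making the protein. Long, high-dose exposure can lower even a CMV-driven transcript, so protein falls despite blocked degradation. However, you stopped translation in every well before adding the inhibitors. Your bands follow protein that already existed, and a change in mRNA cannot alter its supply. You can report the result without measuring the transcript.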